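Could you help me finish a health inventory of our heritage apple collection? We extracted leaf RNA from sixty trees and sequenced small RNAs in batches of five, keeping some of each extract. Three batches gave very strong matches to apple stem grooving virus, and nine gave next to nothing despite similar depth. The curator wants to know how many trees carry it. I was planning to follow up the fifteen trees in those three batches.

These reads arise when a tree's silencing machinery cuts up viral RNA, so their number reflects the host's response as well as virus abundance. Five infected trees may therefore yield almost none, and your strong batches cannot set a detection limit for the rest.

Run controlled RT-PCR on all twelve batches, confirm products by sequencing, and test each tree in every batch that amplifies. Count infections from those individual results. Evidence for such misses is limited and may not carry over to apple, but assaying your nine quiet batches checks that directly.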